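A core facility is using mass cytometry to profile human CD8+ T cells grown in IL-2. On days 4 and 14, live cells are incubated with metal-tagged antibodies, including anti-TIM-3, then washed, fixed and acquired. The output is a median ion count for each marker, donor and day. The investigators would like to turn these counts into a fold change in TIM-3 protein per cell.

Begin with what generates a count. A cell carries M molecules of TIM-3 on its membrane and I inside. Antibody applied to intact cells reaches only M, so the background-corrected signal is S = aM, where a reflects binding and detection efficiency.

The existing data therefore estimate M(late)/M(early), whereas the investigators want the fold change in M + I. Writing the exposed fraction as f = M/(M + I) gives:

Surface fold change = total fold change × f(late)/f(early).

The two agree only if f stays constant. Late IL-2 effectors can hold much of their TIM-3 internally, which lowers f. If the total doubled while f dropped to a quarter of its starting value, the counts would halve. Using metal tags does nothing to prevent this reversal.

We thus need a second signal, T = b(M + I), from the same sample.

1. At each harvest, stain for viability and CD8, then make two aliquots.
2. Label M in both with saturating anti-TIM-3 for 30 minutes on ice, and wash.
3. Fix both in 2% paraformaldehyde for about 15 minutes, wash, permeabilize and block with serum. Check that the epitope tolerates this.
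4. Label I in one aliquot with the same conjugate for 30 minutes, giving the other buffer. Wash twice and prepare both for acquisition as usual.
5. Subtract identically processed metal-minus-one medians to obtain S and T. These controls miss nonspecific binding inside cells, so titrate the second stain against TIM-3-negative cells.
6. Report S(late)/S(early) and T(late)/T(early) per donor. With consistent staining and bead normalization, a and b cancel.

Since S/T = (a/b)f and fixation alters binding, S/T is only a relative index of location. The biological evidence is narrow and this adaptation needs validation, so check T against whole-cell immunoblots and location by confocal microscopy.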